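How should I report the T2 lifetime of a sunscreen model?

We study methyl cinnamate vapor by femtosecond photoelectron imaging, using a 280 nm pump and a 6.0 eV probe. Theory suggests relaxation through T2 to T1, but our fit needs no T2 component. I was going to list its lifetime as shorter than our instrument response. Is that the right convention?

Photoelectron spectra mainly show states whose excited electron can be removed with the hole left in place. A deep hole requires a high cation state, so T2 could be slow yet undetectable.

Calculate every state's configuration, especially for triplets with no low-lying singlet analogue. At each state's geometry, find the energy needed to reach the cation with that same hole. If it approaches or exceeds 6.0 eV, your upper limit is unjustified. That alone doesn't demonstrate a slow step, so look for one using an extreme-ultraviolet probe or transient absorption.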